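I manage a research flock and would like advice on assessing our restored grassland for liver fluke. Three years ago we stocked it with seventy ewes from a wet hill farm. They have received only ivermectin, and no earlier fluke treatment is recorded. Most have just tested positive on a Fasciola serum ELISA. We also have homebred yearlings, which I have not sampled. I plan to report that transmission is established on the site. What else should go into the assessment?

Hold that conclusion until you have looked for new infections in sheep known to start negative. Ivermectin does not kill liver fluke, and flukes can survive for years in sheep. Infection from the hill farm could therefore explain positives in most of your ewes.

Check movement and dosing records, then sample ewes of different ages and the homebred yearlings in spring. Ask for numerical antibody values, plot them by age and origin, and add coproantigen tests or egg counts. Infection confined to purchased ewes suggests they brought it with them. Infected yearlings that have never had outside grazing or fresh forage point to your site. Eggs alone cannot date infection, and because sheep retain flukes so well, even high values in the ewes would not prove reinfection.

Keep seronegative yearlings solely on the grassland, repeat serology in late autumn, and test faeces in winter or spring. Seroconversion would support your report. If they stay negative, report low risk for that season and check again after a particularly wet year. Ask your vet about treating the infected ewes meanwhile.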